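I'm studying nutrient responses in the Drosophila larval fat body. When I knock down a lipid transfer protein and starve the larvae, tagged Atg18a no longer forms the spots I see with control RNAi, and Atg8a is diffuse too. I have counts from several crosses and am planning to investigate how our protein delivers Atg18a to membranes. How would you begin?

A fluorescent spot reports clustering, and a protein can be membrane-bound without being visibly clustered. Your Atg18a might already be delivered, or even piling up, on structures too faint to see. I would settle that before pursuing a delivery mechanism.

Dissect fat bodies from knockdown and control larvae, staged and starved exactly as for microscopy, and include fed controls. Homogenize cold without detergent, remove debris and floating fat, save some lysate, and ultracentrifuge. Probe lysate, supernatant and pellet for Atg18a and Atg12–Atg5, alongside soluble and integral membrane markers. Express each pellet band relative to the membrane marker, then relative to control RNAi. Separately, blot for lipidated Atg8a early in starvation, with and without a lysosomal inhibitor.

Pursue delivery or retention if the early proteins leave the pellet while their totals hold. If they remain and lipidation drops, look between membrane binding and lipidation. If neither drops, investigate assembly. Pelleting alone won't establish that they are on phagophores, and you should use flotation to check for aggregates.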